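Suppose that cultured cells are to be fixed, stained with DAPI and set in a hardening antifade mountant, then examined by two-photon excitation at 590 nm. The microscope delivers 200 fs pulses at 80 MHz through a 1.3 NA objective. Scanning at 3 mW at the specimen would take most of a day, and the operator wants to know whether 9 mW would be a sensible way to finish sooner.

In this preparation, tripling power within 2.5–10.5 mW makes DAPI fade about 3–9 times faster. The cubic rule borrowed from other dyes predicts 27 times and can lead to needlessly slow imaging. Budget for ninefold. Because signal also arrives faster, the fair comparison is at equal photon counts. At fixed gain and without clipping, scan three fresh fields per power until they fade. Plot the fraction of signal remaining against cumulative background-subtracted counts, dividing each nucleus's counts by its brightness in an initial snapshot at one shared low power. Choose 9 mW if its curve falls no faster and structure is intact, and otherwise keep 3 mW.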